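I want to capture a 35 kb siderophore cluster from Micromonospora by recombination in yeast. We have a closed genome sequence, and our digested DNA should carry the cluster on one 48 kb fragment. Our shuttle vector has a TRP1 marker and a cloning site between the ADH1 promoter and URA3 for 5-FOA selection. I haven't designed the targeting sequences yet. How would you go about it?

People usually fear cutting through the cluster, but your single fragment takes care of that. I would think harder about the cloning site, which invites you to put the targeting device inside the selection device. Anything housed inside another working part inherits its space restrictions, whether or not they suit it.

Your site accepts roughly 130 bp, which would hold you to hooks of about 50 bp. With Streptomyces DNA these sometimes recover nothing, probably because recombination is inefficient. I suspect the same risk in Micromonospora, though the evidence is thin, and you could waste weeks blaming your spheroplasts.

The restriction applies only between promoter and gene, so put long arms around the entire cassette. Amplify about 1 kb from each cluster boundary, inside your fragment, and place one before the promoter and the other after URA3, oriented as in the genome. Leave just a short linker with a unique cut site in between, and open the vector there. The arms needn't lie at its tips. Transform 0.1–0.2 µg with 2–4 µg of genomic digest, and select on medium lacking tryptophan with 1 mg/ml 5-FOA. PCR for both ends and the middle will show whether capture has worked.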